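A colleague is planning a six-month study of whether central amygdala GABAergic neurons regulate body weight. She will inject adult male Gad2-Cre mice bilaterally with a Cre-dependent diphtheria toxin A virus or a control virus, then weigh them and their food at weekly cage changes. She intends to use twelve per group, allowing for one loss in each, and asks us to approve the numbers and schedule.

One loss is far too few. Essentially all her ablated mice will be epileptic by two months, and over a third will die by four, so final weights would compare epileptic survivors with healthy controls. She should film both groups through transfers to new cages, where seizures particularly occur, score the films blind and review unexplained deaths. Seizure signs or unexplained immobility would make video with EEG during weighing and feeding the natural next attempt. We should return the plan for revised numbers, seizure monitoring and humane endpoints, with weight changes to be reported alongside the epilepsy.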